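A thermal shift screen is meant to discover what a protein binds. You add candidates and look for one that raises its melting temperature. Sometimes even the right compound fails, probably because the protein collected it from the cells that made it. Dialyse repeatedly, and that same compound can succeed.

Notice what generalises. An addition experiment measures only what was left to add, so before trying more candidates, ask what state you started from. Let's take that into the greenhouse.

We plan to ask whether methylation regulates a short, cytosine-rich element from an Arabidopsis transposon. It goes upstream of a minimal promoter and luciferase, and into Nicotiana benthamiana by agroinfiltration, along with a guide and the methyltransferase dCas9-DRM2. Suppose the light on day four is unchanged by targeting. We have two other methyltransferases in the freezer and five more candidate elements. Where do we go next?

Every one of those options is another addition, in cells that can perform the reaction themselves. If the sites are filled, changing the delivery won't help. Think of the element as our protein, and the leaf as the cells that loaded it. DRM2 might just be feeble, but the leaf may have methylated the reporter already, and we would be discarding a responsive element.

So keep the element and try emptying it. These marks are covalent, so our dialysis has to be an enzyme, the demethylase TET1 fused to dCas9. It can expose a requirement that DRM2 leaves hidden. Use one guide at a time, including one in the middle, against scrambled and dead-enzyme controls. Read the methylation by bisulfite sequencing. If the controls are nearly full, do your adding in baker's yeast, which doesn't methylate its DNA.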